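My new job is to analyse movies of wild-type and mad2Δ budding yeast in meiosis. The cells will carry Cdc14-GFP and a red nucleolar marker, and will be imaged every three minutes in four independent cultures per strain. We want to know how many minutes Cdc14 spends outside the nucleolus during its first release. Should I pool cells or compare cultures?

A familiar marker in an altered cell makes me pause, because a marker can appear without the state it supposedly announces. Rat fat-derived cells given the factor Sox10, for instance, display the oligodendrocyte marker O4 without fully converting. Likewise, mad2Δ and mad1Δ yeast, though not mad3Δ, often release Cdc14 before kinetochores split at metaphase I. Anyone timing their stages needs bulk Rec8 loss for anaphase, and separate intervals for the delayed entry into metaphase and its shortened duration.

That error requires Cdc14 to stand for something else, however, and here its location is the very thing we want. Time outside the nucleolus counts whatever the chromosomes are doing. I will measure release to return in each cell, take one median per culture, and compare the four mutant values with the four wild-type values.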